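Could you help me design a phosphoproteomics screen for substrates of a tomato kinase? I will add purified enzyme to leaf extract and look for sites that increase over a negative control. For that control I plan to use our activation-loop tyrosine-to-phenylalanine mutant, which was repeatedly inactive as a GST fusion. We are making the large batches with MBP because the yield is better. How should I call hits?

First establish that your control is still inactive. A mutant that looks dead with GST can work with MBP, while wild type gives no warning. An active control would phosphorylate real substrates and erase your hits, and your earlier repeats only describe the GST construct.

1. Make wild type, the tyrosine mutant and a catalytic-site kinase-dead protein with each tag in parallel. Include portions with the tag cleaved and removed.
2. Measure autophosphorylation and phosphorylation of a test substrate at equal enzyme molarity, within the linear range.
3. For each version, divide the mutant rate by the wild-type rate after subtracting the kinase-dead rate from both. Repeat with independent preparations to gauge scatter.
4. Regard the tyrosine as required in vitro only if every version is near zero. If they disagree, call the effect construct-dependent and drop this mutant as your control.
5. Screen against a control verified as inactive with MBP, and call candidate sites by reproducible enrichment with false-discovery correction.

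There is little evidence on how common these reversals are, but this pilot will test your protein before you pay for mass spectrometry.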